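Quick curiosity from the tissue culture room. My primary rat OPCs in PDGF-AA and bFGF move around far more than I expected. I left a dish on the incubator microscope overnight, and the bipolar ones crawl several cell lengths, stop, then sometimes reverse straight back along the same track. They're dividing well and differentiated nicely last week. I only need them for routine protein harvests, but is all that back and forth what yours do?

Yes, that is normal behaviour for OPCs. Bipolar precursors are very motile, PDGF-AA stimulates their migration, and bFGF helps hold them in that immature, responsive state. They typically move in bursts, extending a process, pulling the cell body along it and then pausing, so several cell lengths overnight is nothing unusual.

The reversals follow from their shape. With a process at each end, a cell can change direction simply by switching which one leads, without turning round, and that sends it straight back along its own track. Growth factor is spread evenly through the dish, so there is no gradient to keep it heading one way. OPCs also tend to withdraw when they touch one another, which may explain some of the reversals in your film. You should see them settle down as they branch and differentiate.

Since yours divide well and differentiated last week, I wouldn't change anything or run extra checks. For consistent protein harvests, collect at the same density, around 70 to 80% confluence, and at the same interval after feeding. Crowding or running short of PDGF starts differentiation, and fresh growth factor briefly boosts phosphorylation of proteins such as ERK and Akt. Rinse gently with cold PBS, because they detach easily, and lyse directly in the dish.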